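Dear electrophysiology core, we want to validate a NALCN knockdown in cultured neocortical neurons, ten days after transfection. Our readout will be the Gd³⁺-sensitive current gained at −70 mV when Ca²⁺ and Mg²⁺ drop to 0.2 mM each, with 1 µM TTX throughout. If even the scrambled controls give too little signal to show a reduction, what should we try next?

Most people would first worry about sodium channel window current in low divalents, but your TTX covers that. We would look at the assumption that a reagent does just one thing under your test conditions. Any additional effect on the readout gets booked to its intended target. In leukemia cells, for example, the antioxidant N-acetylcysteine turns lethal alongside one protective cAMP analogue, falsely suggesting that the protection needs reactive oxygen.

The mechanism differs here. Low divalents probably recruit a voltage-dependent outward current that Gd³⁺ also blocks. It would offset inward NALCN current in your controls, and you might discard a working construct.

Before adding cells, record the Gd³⁺-sensitive gain across voltages, from −100 to −50 mV in 10 mV steps. Compare knockdown and control at −100 mV, where the outward component seems minimal. For a resting value, take 70% of that current, given reversal at 0 mV. Quote it as an approximation that the true current could exceed, because it treats NALCN as ohmic, whereas in cell lines the channel can lose conductance on hyperpolarization.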